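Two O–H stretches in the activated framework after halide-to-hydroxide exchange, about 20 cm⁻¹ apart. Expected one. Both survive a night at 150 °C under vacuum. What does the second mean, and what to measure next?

The second band most likely means two hydroxide environments, with incomplete exchange leaving some OH groups next to residual halide. Trapped water is unlikely after that activation, especially if there is no bend near 1630 cm⁻¹.

Measure residual halide first, by EDS or ion chromatography after digestion. If it is substantial, repeat a mild exchange on a small portion and see whether one band grows at the other's expense.

If the halide is gone, check the metal to linker ratio by ICP and CHN. Excess metal suggests a metal hydroxide impurity, which PXRD can miss and which calls for milder base. For Co2Cl2(bbta), where KOH can leave Co(OH)2, try three 24 hour soaks of fresh parent in 1 M aqueous ammonia (1 mL per mg, room temperature). Results vary, so recheck the ratio on a small portion.

If both analyses are right, try partial exchange with D2O vapor. Coupled OH groups should give one O–D band at low deuterium content, whereas distinct sites should keep two.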